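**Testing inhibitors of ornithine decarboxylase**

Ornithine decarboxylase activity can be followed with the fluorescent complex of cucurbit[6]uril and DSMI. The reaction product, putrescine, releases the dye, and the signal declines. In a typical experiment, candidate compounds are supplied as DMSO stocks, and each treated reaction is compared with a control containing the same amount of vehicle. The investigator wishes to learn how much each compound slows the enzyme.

Keep DMSO at or below about 0.005% during measurement. The solvent itself competes for cucurbit[6]uril, and roughly 0.056% halves the fluorescence. A conventional 0.5% leaves little for putrescine to reduce, however carefully controls are matched. Use aqueous stocks where possible. Failing that, run the reaction separately and dilute timed portions into the reporter by at least the DMSO percentage divided by 0.005, reading promptly. Verify with standards that the product is still measurable. Because these thresholds are not widely established, titrate DMSO against your own reporter first.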